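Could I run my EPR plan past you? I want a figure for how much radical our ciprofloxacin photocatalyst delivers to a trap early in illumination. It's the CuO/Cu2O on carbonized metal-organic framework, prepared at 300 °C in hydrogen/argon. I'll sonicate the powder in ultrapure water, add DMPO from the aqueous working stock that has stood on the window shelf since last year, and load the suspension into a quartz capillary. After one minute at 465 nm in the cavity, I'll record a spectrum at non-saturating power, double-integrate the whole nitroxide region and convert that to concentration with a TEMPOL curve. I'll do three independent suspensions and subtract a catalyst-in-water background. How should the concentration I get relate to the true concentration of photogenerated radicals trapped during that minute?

The double integral counts every nitroxide in the capillary, however it formed, so I need to ask what would be there with the lamp off. Your background removes the copper and carbon signals, but it contains no DMPO, so anything arising from the trap stays in your figure.

That would matter less with fresh DMPO, but yours has spent months in water, in daylight, at room temperature. Under those conditions it degrades to nitroxides and to EPR-silent hydroxylamines, which copper(II) and air can oxidise to more nitroxide on mixing. Copper(II) can also promote addition of water to DMPO, giving the same DMPO-OH quartet as real hydroxyl trapping.

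Could that be small enough to ignore? Suppose the trap is at 50 mM. Just 0.01% present as nitroxide would be 5 µM, while I would roughly expect a minute of illumination to give micromolar adduct. The unwanted signal could easily equal or exceed the real one. Integrating the whole region includes all of it, and three suspensions made from the same stock will share the bias. Some adduct will decay during the measurement, which pushes the other way, but you can't count on the errors cancelling.

I would use fresh, high-purity DMPO, kept frozen in dark aliquots, and check that it is nearly silent alone. Then record catalyst plus DMPO in the dark, at the same time after mixing as the illuminated sample, and subtract that. Run illuminated DMPO without catalyst too, and fit the individual adducts before converting with TEMPOL. That gives you the net light-dependent adduct surviving at the time of measurement.

As planned, your concentration will most likely overestimate the photogenerated radicals trapped, possibly severalfold, and you could get a convincing number with no photocatalysis at all. Replace the stock and add the dark control before measuring.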